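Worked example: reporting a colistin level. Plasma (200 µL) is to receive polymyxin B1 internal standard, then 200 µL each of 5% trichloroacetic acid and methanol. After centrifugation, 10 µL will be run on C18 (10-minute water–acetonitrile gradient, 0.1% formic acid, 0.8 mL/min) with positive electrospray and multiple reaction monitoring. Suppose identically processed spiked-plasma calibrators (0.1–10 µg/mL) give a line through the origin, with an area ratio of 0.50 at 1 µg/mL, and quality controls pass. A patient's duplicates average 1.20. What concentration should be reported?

Protein precipitation leaves salts and phospholipids in the extract, and these can alter electrospray response if they elute with the analyte. The question is whether they would change the colistin-to-internal-standard ratio differently in the patient's sample than in the calibrators.

Here the calibrators are made in plasma and processed identically, so the typical matrix effect is already built into the slope. Polymyxin B1 is also a close structural relative of colistin, with similar extraction, retention and ionisation, and it is added before precipitation. It should therefore track most of the remaining variation between samples. For example, if both signals fell by 30%, their ratio would be unchanged. A substantial error would require something unusual in this patient's plasma that affected one compound much more than the other, and nothing here suggests that. The passing quality controls support the calibration, so we can use it as it stands.

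The line passes through the origin with a slope of 0.50 per µg/mL:

Concentration = 1.20 ÷ 0.50 = 2.4 µg/mL.

This lies comfortably within the calibrated range of 0.1–10 µg/mL. No correction is needed for the roughly threefold dilution with acid and methanol, because the calibrators underwent the same dilution and their concentrations refer to the original plasma.

**Report a plasma colistin concentration of 2.4 µg/mL (2.4 mg/L).**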